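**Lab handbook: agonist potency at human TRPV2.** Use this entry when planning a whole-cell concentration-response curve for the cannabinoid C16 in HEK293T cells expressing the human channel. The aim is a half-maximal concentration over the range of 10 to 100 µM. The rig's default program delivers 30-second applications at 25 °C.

Most people would run the default program. However, rat TRPV2's C16 currents in HEK293T cells, though greatly enlarged by preheating, keep rising for minutes at 25 °C. If human channels behave similarly, short applications will underestimate responses.

1. Compare cells with and without one agonist-free ramp to about 60 °C, keeping it only if responses grow.
2. Apply vehicle, 10 and 100 µM for two to three minutes each to reveal response speed. Measurable plateaus within 30 seconds justify staying at 25 °C.
3. Otherwise, try 42 °C, which works for preheated rat channels. Adopt it if measurable currents plateau on a stable baseline.
4. If currents keep rising, steady state is missing, so check delivery and report fixed-time responses.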